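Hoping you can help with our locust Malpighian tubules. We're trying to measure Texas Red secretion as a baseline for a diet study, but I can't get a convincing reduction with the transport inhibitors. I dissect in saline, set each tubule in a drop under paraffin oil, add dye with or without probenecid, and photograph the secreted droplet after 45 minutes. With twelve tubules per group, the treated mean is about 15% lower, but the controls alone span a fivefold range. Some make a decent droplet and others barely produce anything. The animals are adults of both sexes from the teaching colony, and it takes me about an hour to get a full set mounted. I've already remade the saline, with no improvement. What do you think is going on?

Variable fluid secretion is probably swamping any inhibition. Droplet brightness measures concentration, so slow tubules can look bright while transporting little.

- Reanalyse your photographs first. Calculate volume from droplet diameter and multiply by concentration, calibrated against size-matched standard droplets, to get dye secreted per minute. A tighter spread implicates flow.
- Mounting delays may explain poor secretors, so plot volume against mounting order. Use batches of four to six, timed individually, and exclude non-secretors before treatment.
- Animals vary, so standardise sex, age and feeding, and split each locust's tubules between treatments.

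Next time, collect a 30-minute baseline with dye, then repeat with vehicle or 1 mM pH-matched probenecid, making each tubule its own control. If inhibition remains weak, try 50 µM MK-571, checking that flow holds up.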